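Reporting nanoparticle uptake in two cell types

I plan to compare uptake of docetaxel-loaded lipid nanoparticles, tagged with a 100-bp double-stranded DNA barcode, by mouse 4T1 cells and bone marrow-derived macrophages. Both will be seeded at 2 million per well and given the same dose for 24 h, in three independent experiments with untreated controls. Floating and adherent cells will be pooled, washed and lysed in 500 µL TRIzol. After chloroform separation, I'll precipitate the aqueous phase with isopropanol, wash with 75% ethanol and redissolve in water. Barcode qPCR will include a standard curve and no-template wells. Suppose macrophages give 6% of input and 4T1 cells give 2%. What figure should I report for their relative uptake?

Let's write the signal as uptake multiplied by the fraction of barcode surviving and the fraction recovered. Dividing 6% by 2% gives relative uptake only if those last two terms match between cell types.

We'll take recovery first. TRIzol is acidic, designed to keep RNA in the aqueous phase while sending DNA to the interphase and organic phase. A 100-bp duplex may partly remain aqueous, but we are measuring an unknown share from the phase intended to exclude DNA. Would that loss cancel? We can't assume so, because partitioning and precipitation depend on residual wash buffer, interphase bulk and carrier RNA, and these cells will give different lysates. Recoveries of 30% and 10%, for illustration, would turn identical 20% uptake into exactly our result. Such a gap is plausible when recovery is poor, and neither the standard curve nor the no-template wells would reveal it.

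Survival may differ too. Over 24 hours, lysosomal DNase II can destroy exposed barcode, and macrophages are especially well equipped for this. That would understate their uptake, possibly substantially, so we can't even be sure which way the overall error runs.

Finally, equal seeding needn't give equal final numbers. The 4T1 cells normally divide faster but are more vulnerable to docetaxel. Pooling floaters recovers detached cells, though not barcode from ruptured ones. This is probably the smaller error, and harvest counts will help us size it.

We therefore shouldn't report threefold uptake. Macrophages may well take up more, but all we have is threefold more amplifiable barcode recovered in the aqueous phase. We should repeat with a total-DNA extraction validated for 100-bp fragments, spike known amounts of intact barcoded particles into each cell type's untreated lysate before extraction, and process the input likewise. Then we report recovery-corrected, cell-associated barcode per cell, adding an early time point of roughly two to four hours to limit degradation and killing.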